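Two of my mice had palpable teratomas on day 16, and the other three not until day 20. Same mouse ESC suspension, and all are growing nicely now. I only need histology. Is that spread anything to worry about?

No, that spread is normal. Mouse ESC teratomas commonly become palpable at around two to three weeks, and five takes from five is a good result. Small differences in cell survival, leakage and injection depth easily account for four days, and if you didn't check between days 16 and 20, the real gap may be smaller. It has no bearing on whether you'll find all three germ layers.

Here is how I'd finish the experiment.

1. Measure with calipers every two to three days, since these tumors can enlarge quickly once established.

2. Harvest each at about 10 to 15 mm across, within your approved limit, which will probably be three to five weeks after injection. Collect sooner if there is ulceration, impaired movement or loss of condition. Taking all five on one day is also fine if their sizes allow it.

3. Cut each tumor into slices 3 to 5 mm thick so the center fixes properly. Fix for about 24 hours in at least ten volumes of 10% neutral buffered formalin, then transfer to 70% ethanol for paraffin processing.

4. Embed several slices per tumor, including solid and cystic areas, and stain two or three levels with H&E, because the tissues are patchily distributed.

5. Look for neural rosettes or keratinizing epithelium for ectoderm, cartilage or bone for mesoderm, and gut-like or respiratory epithelium for endoderm. Be cautious about scoring muscle or fat at the edge, which may belong to the host.

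Mouse ESC teratomas are often dominated by neural tissue, and endoderm can take some finding. If it seems to be missing, check the cyst linings and cut deeper levels, using PAS or Alcian blue to pick out goblet cells.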